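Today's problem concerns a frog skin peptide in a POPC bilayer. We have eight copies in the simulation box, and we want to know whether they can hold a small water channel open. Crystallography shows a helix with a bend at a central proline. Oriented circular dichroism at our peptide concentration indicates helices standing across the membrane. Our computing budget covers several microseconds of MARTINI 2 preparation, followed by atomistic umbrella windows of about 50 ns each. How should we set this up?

Assign one unbroken helix in MARTINI, proline included. You are modelling the peptide in the pore, and it regains its freedom to bend once you backmap.

Why not copy the crystal? Because even one residue labelled as a turn makes a hinge. The peptide can double over as it enters the defect and stay that way for microseconds. Your 50 ns windows inherit that poor lining, the cost rises by tens of kJ/mol, and a metastable pore may vanish from the curve. All the while, the curve looks converged.

With the helix assigned, pull the nucleation coordinate, roughly the fraction of transmembrane slices holding water or phosphates, to 0.7. Wait 5 µs. If no peptide lines the defect, restart 0.025 higher. Proceed to 1 in steps of about 0.1, holding each for 500 ns, and give each extracted window another 500 ns. Count U shapes before and after conversion.

Be aware that support is narrow and laboratories disagree. Check your own peptide with a separately reported hinged run if you can, remembering that lower does not automatically mean right.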